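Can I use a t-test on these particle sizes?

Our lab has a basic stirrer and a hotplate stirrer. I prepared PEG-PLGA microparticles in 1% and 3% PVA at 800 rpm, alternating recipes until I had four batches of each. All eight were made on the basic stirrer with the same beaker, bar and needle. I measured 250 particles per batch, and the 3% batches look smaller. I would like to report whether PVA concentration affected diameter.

Yes. Equipment would cloud the answer if each recipe had been made on a different stirrer, since models can deliver different agitation at equal rpm. Your eight batches all came from the basic stirrer, so that problem does not arise and the hotplate needs no testing.

Take the natural log of each batch's mean diameter and run Welch's t-test with four values per group. Exponentiate the difference and its confidence limits to obtain a size ratio, and report it as the effect of PVA under your conditions.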